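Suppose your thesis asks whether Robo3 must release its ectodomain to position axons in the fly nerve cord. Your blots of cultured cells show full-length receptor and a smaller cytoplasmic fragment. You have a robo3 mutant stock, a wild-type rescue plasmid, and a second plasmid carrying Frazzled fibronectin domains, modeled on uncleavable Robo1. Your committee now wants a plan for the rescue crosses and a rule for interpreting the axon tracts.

Most of you would inject both plasmids and conclude that shedding matters if the chimera fails to rescue. But that design does not carry over from Robo1. In cultured cells, swapped Robo3 is cut just like wild type. What it loses is detectable binding to RPTP69d, which promotes its presence at the surface. Failed rescue might simply mean too little receptor on the growth cone.

So the crosses have to wait. First, tag both ends of Robo3, blot cells and medium, and locate the cut by sizing deglycosylated fragments against truncations. Next, make small deletions or substitutions there, sparing the fibronectin domains if you can. At matched expression, demand a smaller cleaved fraction and less released ectodomain. Then demand co-immunoprecipitation with Slit and RPTP69d, and a normal rise in the surface-to-total ratio when you add RPTP69d.

Inject only what passes, and recheck cleavage in neural tissue, because our warning rests on one chimera in culture. If nothing passes, tell your committee that a tract defect cannot be assigned to shedding alone.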